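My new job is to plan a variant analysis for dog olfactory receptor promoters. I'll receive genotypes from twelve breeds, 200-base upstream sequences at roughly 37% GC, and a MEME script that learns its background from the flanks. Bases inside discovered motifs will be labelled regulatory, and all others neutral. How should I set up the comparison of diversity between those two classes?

The classes themselves come first. They depend on a detector calibrated to the sample's own skew, and such detectors tend to pass over real features that lean the same way.

In mice, this hides AT-rich homeodomain sites. I can only suspect it in dogs, but missed sites would land in my neutral class. If they're constrained, they would lower its diversity and shrink the contrast I'm measuring.

Before fixing any labels, I'll search with both the flanking background and one from all dog promoters, then pool the motifs. Hidden AT-rich candidates should appear in the second run if my suspicion is right. To weed out products of composition, I'll separately test enrichment over dinucleotide-preserving shuffles, proximity to start sites and conservation across mammals, correcting for motif number. Well-supported sites will form the regulatory class, and doubtful ones will stay out of both.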